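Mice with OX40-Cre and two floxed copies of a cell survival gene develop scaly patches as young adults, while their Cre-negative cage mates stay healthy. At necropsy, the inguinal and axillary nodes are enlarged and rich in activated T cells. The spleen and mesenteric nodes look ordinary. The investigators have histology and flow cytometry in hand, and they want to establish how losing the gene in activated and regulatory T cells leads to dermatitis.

Calling this a failure of T cell tolerance could reverse cause and effect. The design needed follows from where the deletion happens.

Cre leaves a permanent change in any cell that has expressed it and in all descendants, so present OX40 staining cannot map deletion. With this knock-in, recombined cells include much of the healthy epidermis and hair follicles. The littermate difference is therefore a sum:

Observed difference = T cell effect + keratinocyte effect + their interaction.

One comparison cannot resolve three terms, however many mice it includes. Diseased skin also activates T cells downstream, and enlargement confined to skin-draining nodes fits that route.

Marrow supplies T cells, whereas the host supplies keratinocytes, so transplantation separates the terms. To isolate the first, put Cre-positive flox/flox marrow or Cre-positive marrow with wild-type alleles into irradiated, congenically marked, Cre-negative hosts. To isolate the second, put wild-type marrow into mutant and control hosts. Allow eight to twelve weeks and verify chimerism.

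Disease that follows the donor implicates marrow-derived cells, which purified T cell transfer can narrow down. Disease that follows the host suggests skin, and persistence on a Rag-deficient background shows that T cells are unnecessary.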